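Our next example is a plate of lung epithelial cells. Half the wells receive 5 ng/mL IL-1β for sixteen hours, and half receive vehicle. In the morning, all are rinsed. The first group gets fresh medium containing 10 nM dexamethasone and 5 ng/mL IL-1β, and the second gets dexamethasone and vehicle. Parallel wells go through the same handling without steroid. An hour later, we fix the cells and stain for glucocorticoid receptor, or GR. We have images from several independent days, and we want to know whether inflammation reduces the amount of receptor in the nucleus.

Most of you would start by dividing the nuclear signal in the cytokine group by the signal with steroid alone. For this plate, that is the right thing to do.

When would it mislead you? It would if the morning medium change had taken the cytokine away. IL-1β appears to need both hours of prior exposure and continued presence to hold nuclear GR down. Give the steroid in cytokine-free medium, and the cells can look normal within that one hour. But look at what went into our fresh medium. It contains IL-1β at the overnight concentration, so exposure continues right up to fixation. We can go ahead.

First, outline the nuclei using the DNA stain, and define a cytoplasmic region around each. Subtract background and measure mean GR intensity in both compartments, with the same settings throughout.

Second, check the wells without steroid. Dexamethasone should have clearly raised nuclear GR above vehicle, and the cytokine-only wells will tell you whether the baseline moved.

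Third, average within each condition for each day. Calculate 100 times the nuclear intensity with cytokine and steroid, divided by the nuclear intensity with steroid alone.

Fourth, summarize those percentages with a confidence interval, and compare the conditions paired by day. Your replicates are the independent days, however many cells you photographed.

Finally, report nuclear and cytoplasmic intensities separately, and measure total GR before you blame transport, because a dimmer nucleus can also reflect receptor loss.

What should you expect? Roughly 70% of the steroid-only signal is a reasonable forecast for this schedule. The evidence behind that figure is narrow, so let your own interval tell you the size in your cells. If it sits tightly around 100%, report that IL-1β had little effect on nuclear GR under these conditions.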